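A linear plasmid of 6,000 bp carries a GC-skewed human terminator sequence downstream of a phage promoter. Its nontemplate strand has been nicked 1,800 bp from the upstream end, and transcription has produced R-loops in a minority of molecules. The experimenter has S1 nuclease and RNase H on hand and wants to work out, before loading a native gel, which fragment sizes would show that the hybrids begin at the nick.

A hasty prediction would put the fragments in the S1 lane and have RNase H erase them. Following each strand suggests otherwise.

Let L be total length, n the nick position and h the hybrid length. Between n and n + h, RNA covers the template. S1 alone can trim the displaced strand, but the protected template holds the molecule together.

That displaced strand has a free end and can fold, presumably into hairpins. If it stays folded when RNase H removes the RNA, the template interval becomes single-stranded and S1 destroys it.

The remaining pieces measure n and L − n − h. Because n is fixed, one is a sharp 1,800 bp band. Because h varies, roughly from 100 to 200, the other smears near 4,000–4,100 bp. Molecules without hybrids stay full length.

Therefore, add both enzymes together, before gaps can close, with S1 low enough to barely cut nicked, untranscribed DNA. The model rests on one region in vitro, so check that omitting the nick, transcription or either enzyme weakens both products.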